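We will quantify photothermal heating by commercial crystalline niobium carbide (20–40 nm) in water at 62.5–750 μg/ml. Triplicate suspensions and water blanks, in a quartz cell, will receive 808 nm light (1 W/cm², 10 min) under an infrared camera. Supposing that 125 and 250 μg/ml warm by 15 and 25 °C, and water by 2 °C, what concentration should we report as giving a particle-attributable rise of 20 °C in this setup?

We should report about 210 μg/ml as the concentration giving a particle-attributable rise of 20 °C after 10 minutes at 808 nm and 1 W/cm².

The water blank accounts for 2 °C of each reading, so the particles contribute 13 °C at 125 μg/ml and 23 °C at 250 μg/ml. The target lies seven tenths of the way between these values, and linear interpolation gives 125 + 0.7 × 125 = 212.5 μg/ml. Heating rises less than proportionally with concentration as the suspension absorbs more of the beam, but allowing for this curvature lowers the estimate by only a few μg/ml. Both approaches round to 210 μg/ml.

This reading assumes that the particles remain the same absorber throughout the exposure, so it is worth asking whether the light or heat could oxidise or restructure them. Starting from room temperature, these suspensions will reach only about 40–50 °C. Crystalline niobium carbide is a refractory material that needs several hundred degrees for rapid oxidation in air, and far more to restructure. Nor will the particles be much hotter than their surroundings. At this size they shed heat into water so quickly that their excess temperature at this irradiance is, on a rough estimate, below a thousandth of a degree. The 808 nm photons are absorbed by a metallic conductor and promptly become heat, leaving little scope for photochemistry. Any thin native oxide is already part of the material being tested. Ten minutes under these conditions should therefore leave the heating ability effectively unchanged.

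We will quote the interpolated concentration with an uncertainty derived from the triplicates, noting that each 1 °C of error corresponds to roughly 12 μg/ml, and state the sample volume, path length and beam size that define the setup. A suspension at 210 μg/ml should warm by about 22 °C in total, of which 20 °C is due to the particles.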